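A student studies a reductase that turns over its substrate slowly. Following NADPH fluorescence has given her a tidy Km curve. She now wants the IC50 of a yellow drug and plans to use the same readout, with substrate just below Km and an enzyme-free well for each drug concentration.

**Does the good Km validate her plan?**

No. Low substrate and inhibition shrink an already small slope, and the drug may dim NADPH fluorescence. Blanks can then fall faster than reactions, giving negative net rates.

**Would calibrating NADPH at each drug concentration rescue such data?**

No. Calibration multiplies each rate by a positive factor, so negative rates stay negative.

**What should she measure?**

She should stop the reactions while they are linear and quantify product by chromatography and mass spectrometry, where background is essentially absent. She can then fit percent of uninhibited product formation against drug concentration.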